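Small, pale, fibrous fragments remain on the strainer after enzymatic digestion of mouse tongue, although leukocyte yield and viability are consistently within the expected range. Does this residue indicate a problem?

No, this residue is normal. It is mostly keratinized epithelium and dense connective tissue, which collagenase digestion rarely dissolves completely. With consistent yield and viability, keep your protocol, since harsher digestion can cost you viable cells and surface markers.

To recover the loose cells:

1. Press the fragments gently against the strainer with a syringe plunger.
2. Rinse with 5 to 10 mL of cold buffer containing 2% serum and 2 mM EDTA, then discard the residue.

The one exception is if you specifically need intraepithelial cells, such as Langerhans cells, which can remain trapped. In that case, peel the epithelium after dispase treatment and digest it separately. Otherwise, revisit your mincing and enzyme lot only if the residue increases and yield falls.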